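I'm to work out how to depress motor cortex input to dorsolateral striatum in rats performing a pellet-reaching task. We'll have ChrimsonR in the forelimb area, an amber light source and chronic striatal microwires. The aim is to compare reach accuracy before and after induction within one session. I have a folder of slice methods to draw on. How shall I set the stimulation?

Everything in that folder describes cut tissue, and I need a result in a behaving animal. Evidence gathered under one set of conditions can't tell me which of those conditions the effect needed. Some slice protocols hold up in awake animals and some don't, with no accepted explanation for the disagreement between labs.

The mouse orbitofrontal projection to dorsomedial striatum makes me cautious. There, 5 Hz and theta-burst can both leave the response essentially where controls are, although minutes at 60 Hz depress it heavily. If my slow train is similarly inert, I'll read intact reaching as tolerance of a weakened input. With another species, pathway and opsin, I can't count on 60 Hz either.

So I'll find the train empirically. First I'll measure how fast these cells can follow the light. Then I'll compare 1 Hz, 5 Hz and a sustained faster train within that limit against test pulses alone, with 30 minutes of recording before and after. I'll average the wires in each rat, convert to percent of baseline and subtract control drift. Reaching experiments can start once one train depresses responses reliably across rats.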